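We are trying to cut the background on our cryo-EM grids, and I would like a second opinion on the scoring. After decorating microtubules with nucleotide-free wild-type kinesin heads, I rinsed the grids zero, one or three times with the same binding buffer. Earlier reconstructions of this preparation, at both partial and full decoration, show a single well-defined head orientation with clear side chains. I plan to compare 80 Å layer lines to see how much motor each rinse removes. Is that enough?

Yes, that comparison suits your experiment. The layer line gives a false impression of motor loss when a mutation or a change of nucleotide leaves heads attached but mobile. Your reconstructions show one fixed pose at both partial and full decoration, and rinsing with the same buffer changes neither the protein nor its nucleotide state. A falling signal can therefore be read as heads leaving the lattice.

Take the same number of equal-length segments from undamaged microtubules for each treatment, without choosing the best-coated ones. Keep protofilament number, defocus and ice thickness similar. Sum the power spectra and subtract the local background, which will change as free protein washes away. Then integrate the 80 Å line.

Divide each intensity by that of the unrinsed sample and take the square root to estimate relative occupancy. A line one quarter as intense means that roughly half the motor remains. Use the variation between grids to judge whether a difference is real, and adopt the rinse count that cleans up the background while keeping the line near its starting strength.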